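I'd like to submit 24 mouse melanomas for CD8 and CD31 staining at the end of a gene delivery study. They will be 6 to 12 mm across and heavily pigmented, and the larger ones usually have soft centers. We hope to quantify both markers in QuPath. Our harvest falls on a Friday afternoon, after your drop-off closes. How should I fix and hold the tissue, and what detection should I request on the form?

Fix in 10% neutral buffered formalin over the weekend, and request alkaline phosphatase detection with a red chromogen, since QuPath cannot reliably separate brown DAB from melanin.

1. At harvest, bisect the small tumors and cut larger ones into 3 to 4 mm slices. Use a fresh blade and keep each soft, probably necrotic center attached to its rim.
2. Place them straight into pencil-labeled cassettes in 15 to 20 volumes of formalin at room temperature.
3. Transfer to 70% ethanol on Monday morning and drop them off. About 65 hours is generally fine for both markers with heat retrieval. If you need to match earlier samples fixed for 24 hours, transfer on Saturday instead. Treat all 24 alike.
4. Request paraffin embedding and 4 µm serial sections for H&E, mouse CD8 and mouse CD31, with one marker per slide and light hematoxylin. Include a spleen as a positive control and ask for a no-primary tumor slide.
5. Write "heavily pigmented" on the form and request a pilot on your darkest tumor. If pigment obscures the red, the fallback is gentle peroxide bleaching, which needs testing because it can damage epitopes.

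In QuPath, set separate stain vectors for hematoxylin, red and melanin. Exclude necrosis, then report CD8 cells per mm² and CD31 area fraction in viable tumor.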